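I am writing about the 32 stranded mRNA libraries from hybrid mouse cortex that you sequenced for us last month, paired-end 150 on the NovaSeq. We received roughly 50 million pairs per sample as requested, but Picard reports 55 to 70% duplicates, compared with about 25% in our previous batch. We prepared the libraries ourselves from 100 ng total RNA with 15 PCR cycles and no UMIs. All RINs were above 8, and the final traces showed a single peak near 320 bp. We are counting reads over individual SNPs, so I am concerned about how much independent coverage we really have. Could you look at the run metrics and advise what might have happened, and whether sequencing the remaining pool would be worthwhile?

I would hold off on resequencing. My best bet is limited library complexity from 100 ng input and 15 cycles, which good RINs and traces would not reveal. I don't have the run metrics in front of me, so cannot yet exclude the other main cause, clustering duplicates from an underloaded patterned flow cell.

To distinguish them, rerun Picard with OPTICAL_DUPLICATE_PIXEL_DISTANCE=2500, since the default of 100 misses many on NovaSeq. Also downsample both batches to equal depth, because duplication rises with read count. The run metrics to check are loading concentration, occupancy and percentage passing filter.

If most duplicates are nearby on the flow cell, resequencing at a better loading concentration should help. If they are dispersed, and dupRadar shows high duplication even in weakly expressed genes, more sequencing will mostly reread the same molecules. In that case, remake the libraries from 500 ng to 1 µg with UMIs and 8 to 10 cycles. If RNA is scarce, use targeted UMI amplicons for priority genes.

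You currently have roughly 15 to 22 million distinct pairs per sample, which should be usable for well-expressed genes. Remove duplicates without favouring the reference allele, as WASP does, count overlapping mates once, and use a beta-binomial model across replicates. Around 20 to 30 distinct fragments can reveal strong imbalance, but a 60:40 bias needs about 200.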